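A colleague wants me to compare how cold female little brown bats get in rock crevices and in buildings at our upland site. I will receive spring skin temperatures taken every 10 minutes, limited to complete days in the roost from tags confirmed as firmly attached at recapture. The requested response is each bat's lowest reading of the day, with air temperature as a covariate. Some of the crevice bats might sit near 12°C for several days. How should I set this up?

The prospect of several cold days gives me a moment's pause. I know that some wild female little brown bats at a cool site keep low skin temperatures that long, and that this spoils torpor durations scored against their own readings. The most common value ends up cold, the cutoff follows it down, and cold stretches are labeled normal.

Does anything in this job depend on such a cutoff? No. I am being asked for the daily minimum, which I read directly from the record. If a bat bottoms out at 12°C, her value is 12°C whether she was warm for twenty hours that day or for none. A minimum would inherit errors from a loose tag, but attachment is already confirmed for the records I will get.

So the ordinary analysis fits. I will extract one minimum per bat per day, model it against roost type and air temperature, and include bat identity as a random effect for the repeated days. The long cold spells stay in, and I will report the difference between roost types in degrees.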